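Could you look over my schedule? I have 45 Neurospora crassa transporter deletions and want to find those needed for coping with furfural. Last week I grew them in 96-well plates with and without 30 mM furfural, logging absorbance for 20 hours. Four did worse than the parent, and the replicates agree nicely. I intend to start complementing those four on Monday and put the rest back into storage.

Keep the other 41 out. Normal absorbance curves can hide a substantial defect on solid medium, possibly because they mostly reflect germination and initial biomass. Nobody knows how common this is, so check your whole set.

First run the parent at 0, 15, 30 and 60 mM in liquid and on agar. Choose a moderate and a strong dose for each, since your single dose may also have hidden differences.

Then spot equal inocula of all 45 beside the parent, with and without furfural, in three independent replicates on the same carbon source. Follow radius for several days, allowing nearly two for growth to start at 60 mM. Note that delay and fit the slope afterward. Calculate S as the mutant's treated/untreated slope ratio divided by the parent's. An S below one suggests sensitivity.

Repeat the microplates at both doses, scoring extra lag apart from endpoint inhibition. Any repeatable defect beyond parental scatter earns a place on your list. Count those strains' germinated conidia at four and six hours, and complement each wherever its defect appeared.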